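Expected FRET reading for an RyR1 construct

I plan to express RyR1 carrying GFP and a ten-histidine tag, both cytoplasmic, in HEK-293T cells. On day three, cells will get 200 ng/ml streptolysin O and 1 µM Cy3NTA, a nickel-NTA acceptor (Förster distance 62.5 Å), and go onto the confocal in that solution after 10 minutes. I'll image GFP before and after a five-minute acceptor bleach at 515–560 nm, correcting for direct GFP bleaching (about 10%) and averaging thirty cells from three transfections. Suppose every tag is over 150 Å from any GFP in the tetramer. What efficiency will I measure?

Your readout is the fractional brightening of GFP after Cy3 is bleached, so it responds to any bleachable acceptor near GFP, whether or not it sits on the tag. The tag itself contributes very little. At 150 Å, the efficiency is 1/[1 + (150/62.5)^6], or about 0.5%. Even four fully occupied tags right at that distance from each GFP would give only about 2%, and greater distances or partial occupancy would lower that.

Since you aren't washing, free or nonspecifically bound Cy3NTA could also accept energy. However, randomly distributed acceptors need to approach the millimolar range to quench strongly with this Förster distance. At 1 µM, the nearest free molecule is typically several hundred ångströms away, giving roughly 0.1% transfer. Dye sticking to membranes or endogenous proteins could make the cells look bright, but it would need something like fiftyfold to hundredfold enrichment immediately around GFP, or a chance binding site beside it, to add several percent. Nothing you describe points to that, and GFP-RyR1 without the histidine tag would reveal it.

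The bleach can also change the green signal without any transfer. An uncorrected 10% loss of GFP would give an apparent efficiency of about minus 11%, but you are correcting for it, and misjudging that loss by a point or two shifts the answer by only a similar amount. Any Cy3 emission leaking into the GFP channel would also bias the result downwards, though it should be slight with a detection band ending below about 530 nm.

You should measure an efficiency indistinguishable from zero, most likely around 0 to 1%, with about 2% as the ceiling for transfer to the tags. Individual cells will probably scatter by a few percentage points either way, including negative values, which you should keep in the average.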